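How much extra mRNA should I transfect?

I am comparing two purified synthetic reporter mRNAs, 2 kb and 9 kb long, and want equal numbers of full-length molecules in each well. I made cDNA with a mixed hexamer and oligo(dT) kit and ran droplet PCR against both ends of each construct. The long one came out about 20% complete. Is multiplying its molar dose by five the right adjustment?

**Best answer:** Hold off, because that could give your cells far too much. Hexamers generate separate cDNA pieces, and oligo(dT) products often stop before the far end. An intact 9 kb RNA then scores as fragments, and you could miss half or more of your complete molecules.

Remeasure both stocks by one-step RT-ddPCR. The RNA is enclosed before being copied, so its ends can register together without one continuous cDNA. With two assays on purified synthetic RNA, this can nearly agree with electrophoresis.

Let N be all droplets, E the empty ones, and A and B the two single-positive counts. Poisson-corrected linked copies per droplet are:

L = ln[N × E / ((E + A)(E + B))]

This removes ends that merely landed together. Divide L by droplet volume and multiply by the total dilution to get linked copies per microliter of stock. Your desired copy number divided by that concentration is the volume to transfect.

One-step can miss regions too, and experience is inexplicably mixed across labs. Before setting doses, check your workflow on RNAs of similar lengths whose integrity you know from electrophoresis.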